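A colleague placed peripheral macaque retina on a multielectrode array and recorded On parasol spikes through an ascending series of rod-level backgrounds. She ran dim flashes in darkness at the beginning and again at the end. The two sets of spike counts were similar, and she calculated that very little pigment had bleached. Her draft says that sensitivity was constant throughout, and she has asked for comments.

That conclusion could pass a declining preparation as stable. Light exposure appears to relieve the circuit's suppression of weak dark responses even without meaningful bleaching, and the resulting boost can offset rundown. Every cell on the array shared the exposure, so averaging will not help.

She should call stability unverified. With a fresh piece, she should record darkness first, then revisit a background near 0.05 R*/rod/s before and after each test level, keeping its flash unchanged. Baseline-subtracted counts that agree there within trial-to-trial uncertainty would support her claim.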